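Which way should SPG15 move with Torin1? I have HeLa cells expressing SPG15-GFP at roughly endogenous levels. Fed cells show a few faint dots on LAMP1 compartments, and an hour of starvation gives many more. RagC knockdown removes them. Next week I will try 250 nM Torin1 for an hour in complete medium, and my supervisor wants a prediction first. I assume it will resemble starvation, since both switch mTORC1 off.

Best answer: Predict fewer dots than in fed cells, with SPG15 mostly cytosolic. Both treatments silence mTORC1, but they leave it in different places. Starvation releases it from lysosomes. Torin1 traps it there, where it may exclude AP-5/SPG11/SPG15.

Write down kinase activity, Rag state and mTORC1 location separately for vehicle, starvation, Torin1 and 200 ng/ml rapamycin. Run all four for an hour and stain for GFP, LAMP1 and mTOR. You should see mTOR disperse with starvation and stay punctate with either drug, a difference that a phospho-S6K blot cannot reveal.

Your baseline is faint, so amplify with anti-GFP and confirm that fed cells sit above your RagC knockdown. Count puncta per cell at one threshold, keeping the zeros, and divide each treated mean by its replicate's vehicle mean. Ignore overall brightness, because released protein can make cells look brighter.

The imaging evidence is qualitative, so promise your supervisor only a direction. Competition is also still a hypothesis. You could test it by asking whether RAPTOR knockdown prevents the drug-induced loss.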